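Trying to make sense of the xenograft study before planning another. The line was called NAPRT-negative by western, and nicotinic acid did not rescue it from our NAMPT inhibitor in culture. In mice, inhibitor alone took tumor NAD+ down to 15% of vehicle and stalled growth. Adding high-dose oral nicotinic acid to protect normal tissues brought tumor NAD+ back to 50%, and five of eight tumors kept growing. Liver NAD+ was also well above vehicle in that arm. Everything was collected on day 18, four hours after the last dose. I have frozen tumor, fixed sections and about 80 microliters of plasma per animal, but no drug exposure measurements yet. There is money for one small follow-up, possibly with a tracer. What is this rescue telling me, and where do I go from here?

Most likely the host is feeding the tumor. Liver converts nicotinic acid to NAD+ and releases nicotinamide, which can compete with your inhibitor at tumor NAMPT. That fits the high liver NAD+ and the lack of rescue in culture, but remains unproven.

Use your stored material first:

- Measure nicotinamide, nicotinic acid and inhibitor by LC-MS in plasma (about 20 µL per assay) and tumor. Higher nicotinamide with unchanged drug supports host rescue. Lower drug calls for matching exposure, although one time point cannot exclude faster clearance.
- Stain sections for NAPRT with positive and negative controls. Positive tumor cells suggest outgrowth or re-expression and a need for another model. Positive stroma could inflate bulk NAD+. Human-specific qPCR helps resolve ambiguous staining.

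Compare these results with growth in each animal.

If exposure matches and tumor cells remain negative, fund a three-day study with about five mice per arm: vehicle, inhibitor, and inhibitor plus high-dose nicotinic acid, low-dose nicotinic acid or nicotinamide. Measure tumor NAD+, plasma nicotinamide and marrow NAD+. Rescue by nicotinamide at comparable plasma levels would support the mechanism, while the low dose tests whether protection is separable from rescue.

I would skip the tracer, because ring-labeled nicotinic acid labels tumor NAD+ by either route.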